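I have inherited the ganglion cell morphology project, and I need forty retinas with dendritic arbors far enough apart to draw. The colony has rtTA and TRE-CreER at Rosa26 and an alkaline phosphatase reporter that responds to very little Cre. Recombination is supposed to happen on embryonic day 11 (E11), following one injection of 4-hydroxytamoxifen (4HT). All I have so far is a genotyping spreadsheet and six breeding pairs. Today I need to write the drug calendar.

The natural first try is doxycycline from about E9, giving CreER two days to accumulate, followed by a range of 4HT doses. I could get blanks at every dose that way. An unused Tet promoter can stop being inducible after about E5, probably because it is epigenetically silenced, and then 4HT has little CreER to act on. Relying on promoter leak would leave it idle too.

My calendar therefore has to run from the plug. I will supply 1 mg/mL doxycycline in water from E3 through E12 and vary only the E11 injection. That concentration is a starting guess. I will keep within E2–E4, because exposure from conception can permit recombination before I inject.

I also need doxycycline-only litters for background, and positive controls given doxycycline from conception plus 4HT. The window is only coarsely mapped, so my pilot must confirm it. I will choose the dose giving the most traceable retinas with 1–50 cells. If half are usable, I need at least 40/0.5 = 80 retinas across several litters.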